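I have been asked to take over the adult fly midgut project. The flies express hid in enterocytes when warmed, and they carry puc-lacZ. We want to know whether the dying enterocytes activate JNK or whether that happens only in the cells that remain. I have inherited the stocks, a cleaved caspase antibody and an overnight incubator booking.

That booking worries me. In wing discs, 16 hours plus recovery leaves dying cells depleted of reporter, making survivors look like the only responders. Dissecting right after a short pulse is too early for much lacZ. I'll start with what labels both populations in discs: six hours at 30 °C, then six at 18 °C. That guidance is qualitative and may not hold in gut, so I'll also collect at 0, 12 and 24 hours of recovery, with matched controls lacking hid. If death is heavy and only survivors stain, I'll shorten the pulse.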